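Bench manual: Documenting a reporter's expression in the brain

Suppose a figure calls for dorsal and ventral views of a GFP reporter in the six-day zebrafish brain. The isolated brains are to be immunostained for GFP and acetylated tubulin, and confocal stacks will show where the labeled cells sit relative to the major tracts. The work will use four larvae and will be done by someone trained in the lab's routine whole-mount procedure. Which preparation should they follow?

Fix the larvae in paraformaldehyde and dissect the brains by hand in the normal way. Dissection becomes a burden when there are dozens or hundreds to do, and that is when it pays to try releasing brains with trichloroacetic acid fixation, collagenase and swirling. This job involves four. The preliminary test of that method would itself take about ten larvae plus a few dissections, which is more work than the whole task.

1. Confirm GFP expression in each larva, then euthanize by the approved procedure. Checking now avoids spending days staining a noncarrier.
2. Fix overnight at 4°C in 4% paraformaldehyde in phosphate-buffered saline (PBS). The familiar fixative keeps the images comparable with the lab's other figures.
3. Wash three times in PBS to remove the fixative before working over the open dish.
4. Pin each larva through the trunk on a silicone-lined dish. Remove the eyes, skin and jaw with fine forceps, then ease the brain out. Leave a stub of spinal cord so that you have something to hold other than the brain.
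5. Permeabilize and block according to the routine procedure. These treatments let antibodies enter the tissue and reduce nonspecific binding.
6. Incubate in the two primaries at their established dilutions, wash thoroughly and add the secondaries. Protect the samples from light from here onward to preserve the dyes, and change solutions under the stereomicroscope so that no brain leaves with the waste.
7. Mount with a spacer under the coverslip, because flattening would shift the labeled cells relative to the tracts.
8. Image the dorsal side, turn each brain over and image the ventral side, since signal weakens with depth.

Set aside one short session for the four dissections and begin staining that same day.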